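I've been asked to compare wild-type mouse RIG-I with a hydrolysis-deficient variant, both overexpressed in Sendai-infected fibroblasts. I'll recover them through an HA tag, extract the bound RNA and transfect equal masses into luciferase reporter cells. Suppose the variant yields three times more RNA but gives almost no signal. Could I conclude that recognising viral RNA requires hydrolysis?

I would be judging a pairing by its share of a finite pool, and a share can collapse simply because a rival takes it. In transcript assembly, an accurate sequence can get a bottom score because a longer one is assigned all its reads.

Here the pool is RIG-I and the rival is host RNA. A variant unable to release host duplexes might bind viral RNA perfectly well, yet rarely be free to do so. I could wrongly declare recognition defective.

So that conclusion wouldn't follow. Human hydrolysis-deficient RIG-I recovers essentially inactive RNA, far below the third that dilution predicts, probably because host RNA occupies it. For mouse, that remains a suspicion. I'll titrate wild-type RNA to obtain relative activity per mass, then multiply by relative RNA yield per recovered protein. A product far below one would indicate lost stimulatory RNA. I'll also look for 28S rRNA enrichment and quantify viral RNA in inputs and pulldowns, since weaker infection could mimic competition.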